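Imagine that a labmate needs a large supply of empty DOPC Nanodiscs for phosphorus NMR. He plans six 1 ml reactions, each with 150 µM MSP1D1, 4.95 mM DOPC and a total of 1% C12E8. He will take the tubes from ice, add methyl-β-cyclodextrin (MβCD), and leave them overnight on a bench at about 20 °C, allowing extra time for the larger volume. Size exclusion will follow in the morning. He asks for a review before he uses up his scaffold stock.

Prewarm the tubes and assemble them for 15 minutes at 30 °C. This is the change that matters most. DOPC is fluid both on ice and on the bench, but when MβCD removes C12E8, cooler mixtures yield fewer empty discs with a wider spread of sizes. After a short incubation, that appears as a lower, broader and earlier size-exclusion peak. The overnight wait offers no advantage, since prolonged incubation at 20 °C does no better than a brief one at 30 °C. For a preparation that consumes this much scaffold, he should use the warm procedure from the start.

1. Confirm that the 1% C12E8 includes all the detergent used to dissolve the lipid. The concentration in mM is 18.6 times the percentage (w/v), so each tube contains 18.6 µmol.
2. Retain the planned scaffold and lipid concentrations, which give 33 DOPC per MSP1D1. For assembly, 20 mM MES/Tris pH 6.5 with 50 mM NaCl and 5 mM MgCl₂ is workable. Leave out glycerol.
3. Stand the six tubes in a 30 °C water bath for 5 minutes before adding any MβCD.
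4. Add 186 µl of 100 mM MβCD to each tube, mixing it immediately before moving to the next. This is one mole per mole of detergent. He should not round it up generously, as surplus MβCD reduces the yield of empty discs.
5. Incubate at 30 °C for 15 minutes. The 10 minutes used for a 100 µl reaction becomes 15 at the 1 ml scale.
6. Clear the mixtures at 100,000 × g for 20 minutes at 4 °C.
7. Purify the supernatant by detergent-free size exclusion at 4 °C, in loads that suit the column, and monitor at 280 nm.

He should book the centrifuge and column for the same day, then pool and concentrate the disc fractions for NMR.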